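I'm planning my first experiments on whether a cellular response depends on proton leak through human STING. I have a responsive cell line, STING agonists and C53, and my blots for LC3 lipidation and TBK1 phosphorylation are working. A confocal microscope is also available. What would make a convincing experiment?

What matters most is letting STING reach the Golgi before C53 goes in. Pretreatment or co-treatment can lock it in earlier puncta that still switch on TBK1. You would see lipidation disappear and phosphorylation persist without learning whether the channel was responsible.

Begin with agonist alone, fixing cells every 30 minutes from zero to two hours. Label STING with GM130 or Golgin97, avoiding TGN46 because it leaves the Golgi on activation. Calculate the share of each cell's STING intensity that overlaps the marker, and pick the time when this is highest and LC3 puncta are still absent.

Next, stimulate fresh cells, apply C53 at that time, and keep it on until lysis two hours after stimulation. Don't delay further, because established lipidation will not reverse. Run each compound alone and both together as controls.

Use the confocal to establish that STING still arrives at and departs from the Golgi, and lyso-pHluorin to confirm that vesicle deacidification is suppressed. The arrest may not occur everywhere, as other groups' results are mixed, so look for it in your co-treated cells.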